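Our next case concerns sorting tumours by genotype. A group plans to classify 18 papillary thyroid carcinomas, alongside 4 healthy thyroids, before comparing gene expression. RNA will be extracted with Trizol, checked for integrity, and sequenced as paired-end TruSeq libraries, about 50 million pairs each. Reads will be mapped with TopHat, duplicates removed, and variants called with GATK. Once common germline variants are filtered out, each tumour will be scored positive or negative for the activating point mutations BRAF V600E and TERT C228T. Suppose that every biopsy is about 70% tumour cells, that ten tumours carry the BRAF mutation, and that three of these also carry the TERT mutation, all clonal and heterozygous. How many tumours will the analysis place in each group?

We should expect ten tumours scored as BRAF-positive only, none as TERT-positive, and eight as negative for both. The three double mutants will be misclassified as BRAF-only.

We first ask whether each mutant allele will yield enough reads. BRAF V600E lies in a coding exon of an expressed gene. With 70% tumour cells and a heterozygous mutation, we expect roughly 35% of reads at that position to be mutant, and 50 million pairs should give the few tens of reads needed to call it.

TERT C228T, however, is a promoter mutation, 124 bases upstream of the start codon and upstream of the usual transcription start sites. It increases transcription without itself appearing in the mRNA, so we will have essentially no reads covering it, and deeper sequencing will not help. A negative score here means only that the site was never examined.

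To recover the true groups of seven BRAF-only, three double-mutant and eight negative tumours, we must genotype the TERT promoter in genomic DNA, by targeted sequencing or droplet digital PCR.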